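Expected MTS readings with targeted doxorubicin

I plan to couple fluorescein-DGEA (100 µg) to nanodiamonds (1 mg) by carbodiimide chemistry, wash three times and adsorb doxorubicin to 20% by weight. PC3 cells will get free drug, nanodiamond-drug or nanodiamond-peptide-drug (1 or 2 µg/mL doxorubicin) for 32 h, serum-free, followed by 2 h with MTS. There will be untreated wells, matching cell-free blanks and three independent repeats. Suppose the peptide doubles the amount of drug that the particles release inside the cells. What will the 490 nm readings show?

Absorbance at 490 nm tracks metabolically active cells, and your blanks subtract the colour of the drug and particles. Could the carrier itself kill cells and mimic better delivery? At 20% loading, wells receive roughly 5–10 µg/mL nanodiamond and at most about 1 µg/mL peptide. Both are generally well tolerated at these levels, and the two particle groups share the same nanodiamond dose, so doxorubicin should drive the difference. Doubling intracellular release should increase killing, though it need not halve the signal. Free drug enters cells readily, so its rank depends on how efficiently the particles unload. Expect untreated wells to read highest, and nanodiamond-peptide-drug to read below nanodiamond-drug, with both lower at 2 µg/mL than at 1.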